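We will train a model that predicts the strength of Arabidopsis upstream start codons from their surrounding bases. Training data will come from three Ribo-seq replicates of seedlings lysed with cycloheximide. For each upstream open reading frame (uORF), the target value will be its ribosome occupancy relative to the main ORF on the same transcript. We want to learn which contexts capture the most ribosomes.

Libraries will be made from monosome fragments of about 20–38 nt. Arabidopsis ribosomes leave 21–25 nt footprints as well as long ones, and a conventional 27–36 nt slice loses them. Because they can be enriched over roughly the first 25 codons, their loss probably lowers the targets for short uORFs, though perhaps very little. Their share is usually minor and varies between laboratories, so we will measure the effect before training.

We will identify both classes by plotting 5′ and 3′ read ends around stop codons. Only in-frame reads inside an ORF will count, including those at start and stop codons, with identical rules for both classes and both ORFs.

In each replicate, we will divide raw uORF counts by raw main ORF counts, first using every footprint size and then using only 27–36 nt reads. We will fit the model to each set of targets.

If the ratios move consistently enough to reorder the contexts, we will present short, long and combined values. Otherwise, we will release one model and state its size window.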